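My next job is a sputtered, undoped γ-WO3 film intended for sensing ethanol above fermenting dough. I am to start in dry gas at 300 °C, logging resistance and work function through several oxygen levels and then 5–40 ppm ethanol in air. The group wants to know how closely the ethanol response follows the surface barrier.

My instinct is to turn the oxygen data into a band-bending scale. But φ also contains electron affinity and the bulk Fermi position, and drying the gas doesn't necessarily hold those still. On flame-made, undoped γ-WO3, dry oxygen gives a non-monotonic R–φ relation even though acetone gives a log-linear one. With a different deposition route, temperature and vapor, I can't assume either outcome for my film.

So I'll begin with a dry 20% → 0% → 20% oxygen loop at 300 °C, letting both readings level off at each step. If ln R is linear in φ and the two directions coincide, I have my reference. If the curve reverses, any slope would just reflect my choice of points, so I won't fit it.

My fallback is ethanol alone at fixed oxygen: ln(R/R_air) = Δφ/(mkT), referenced to dry synthetic air, with kT = 0.0494 eV. That m is only apparent, because other contributions could scale with band bending. I'll quote it if the ethanol series is log-linear with shifts far above the noise, and otherwise I'll present the points without a slope.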